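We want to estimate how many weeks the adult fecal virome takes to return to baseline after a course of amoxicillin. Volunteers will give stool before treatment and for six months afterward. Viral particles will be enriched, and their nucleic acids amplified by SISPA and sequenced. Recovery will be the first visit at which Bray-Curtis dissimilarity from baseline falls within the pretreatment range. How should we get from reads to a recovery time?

The usual approach feeds read shares straight into the dissimilarity, which assumes that amplification preserves proportions. Yet enriched stool can give some nine-tenths Microviridae reads after SISPA, as it can after multiple displacement amplification (MDA). If that share is inflated, your recovery time could mostly describe one family. The pattern has been examined in very few people and isn't consistent across labs, so find out whether it applies to you.

Let M and D be the copies of a Microviridae phage and a dsDNA phage in an extract. Amplification multiplies them by unknown factors a and b:

R(before) = M/D

R(after) = (a/b) × M/D

Reads reflect only the second quantity. A matching MDA library can't separate its terms, because both methods might favor ssDNA, or M/D might be high already. Measuring the starting ratio does separate them:

a/b = R(after)/R(before)

This leads to the procedure.

1. Choose a few extracts spanning baseline, early and late visits, and reserve some of each unamplified.
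2. Split the remainder between SISPA and MDA.
3. Design short qPCR amplicons for one resident phage of each type. Use several sites per genome, since SISPA covers genomes unevenly.
4. Estimate copies from standard curves, average across sites, and calculate a/b for each method. Use replicates to judge the noise.

If neither method raises the ratio, look to enrichment or the volunteers themselves to explain any dominance. If only MDA raises it, keep SISPA for sequencing, while resting abundance claims on unamplified material. If both raise it, keep the amplified reads for assembling genomes.

Unamplified libraries need enough DNA and can undercount ssDNA, so pair them with qPCR. Calculate recovery time from those unamplified measurements, and where only qPCR is feasible, limit the conclusion to the phages you assayed.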